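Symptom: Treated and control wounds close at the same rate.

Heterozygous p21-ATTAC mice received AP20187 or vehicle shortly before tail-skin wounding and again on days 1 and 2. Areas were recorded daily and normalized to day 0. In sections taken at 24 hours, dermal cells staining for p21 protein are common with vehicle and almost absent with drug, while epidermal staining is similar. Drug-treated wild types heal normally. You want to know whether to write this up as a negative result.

Overlapping curves are inconclusive when killing may have failed. That is a concern in heterozygotes given a single 2 mg/kg dose, where one copy probably provides too little caspase and the remedy is to breed homozygotes. Late treatment can also mislead, because stored mRNA supplies p21 at wound edges from about 90 minutes onward and the cells matter most in the first three days.

Here, the 24-hour sections show that the dermal cells were removed early. Transgene dosage was sufficient for this regimen, so there is no reason to rebreed.

Analyze the experiment as planned. Compare normalized areas over days 1–3, treating the mouse as the experimental unit and accounting for repeated measurements. Report the difference and its confidence interval beside the depletion counts. State that removing dermal p21-positive cells did not detectably slow closure under these conditions, and make no claim about the keratinocytes that remained.

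Outcomes of such ablations vary between laboratories. Check whether your interval excludes a delay large enough to matter, and verify depletion afresh if you change the tissue or regimen.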